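Can a good label give a bad measurement? Utrophin-GFP shows actin clearly in the fat cells of fly pupae, but slows their migration, probably by stabilising the filaments. Another label, LifeAct-GFP, has no detectable effect on their speed. Tools that make observation possible can alter the behaviour observed, and some do so more than others.

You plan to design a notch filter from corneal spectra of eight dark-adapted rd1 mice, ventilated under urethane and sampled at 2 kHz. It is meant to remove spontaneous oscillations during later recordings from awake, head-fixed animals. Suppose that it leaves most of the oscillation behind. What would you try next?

Match the parts before adjusting the electronics.

| Fly pupa | Mouse |
|---|---|
| Label present in every imaged cell | Anaesthetic present in every calibration animal |
| Migration speed | Oscillation frequency and width |
| Utrophin-GFP | Urethane |
| LifeAct-GFP | Ketamine/xylazine |

The table suggests that the notch describes a drug-altered rhythm. The particulars have to be learned: urethane, by an unknown mechanism, yields a 7-8 Hz peak only about 1 Hz wide, so the notch is probably too low and narrow.

Recalibrate under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), supplementing before an hour passes. Expect a peak at 10-15 Hz, as in isolated retina, and about 5 Hz wide. Centre the notch on the median, and widen it to cover the spread between mice. The last row of the table is imperfect, because LifeAct has been checked against cells without it, whereas ketamine/xylazine lacks an awake comparison. Keep the notch adjustable and test it on your awake spectra.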